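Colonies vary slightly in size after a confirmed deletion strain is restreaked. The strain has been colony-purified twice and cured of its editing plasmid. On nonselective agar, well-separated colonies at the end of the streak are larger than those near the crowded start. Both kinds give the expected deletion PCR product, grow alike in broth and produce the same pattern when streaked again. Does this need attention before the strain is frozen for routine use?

No, this is normal, and you can go ahead and freeze the strain. Colonies near the start of a streak compete for nutrients and stay small, while well-separated ones have more agar to draw on and grow larger.

You have also already done the test that matters. A heritable difference, such as a suppressor mutation, would tend to breed true, with large colonies giving large ones and small giving small. Yours both reproduce the same position-dependent pattern, give the deletion product and grow alike in broth, so further purification would add passages without telling you anything new.

To make the stock:

1. Pick one well-isolated, PCR-confirmed colony and grow it in your usual nonselective broth to late exponential or early stationary phase.

2. Add sterile glycerol to 15 to 20%, for example 0.5 mL of 50% glycerol per 1 mL of culture, and mix well.

3. Freeze at least two vials at −80 °C, one as a working stock and one as an untouched master, ideally in separate freezers. Record the parent strain, deletion boundaries and verification primers with them.

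For routine use, scrape a little from the frozen surface onto a fresh plate without letting the vial thaw. If you later compare colony size with the parent, spread dilutions to give similar numbers per plate, so that crowding isn't mistaken for an effect of the deletion.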